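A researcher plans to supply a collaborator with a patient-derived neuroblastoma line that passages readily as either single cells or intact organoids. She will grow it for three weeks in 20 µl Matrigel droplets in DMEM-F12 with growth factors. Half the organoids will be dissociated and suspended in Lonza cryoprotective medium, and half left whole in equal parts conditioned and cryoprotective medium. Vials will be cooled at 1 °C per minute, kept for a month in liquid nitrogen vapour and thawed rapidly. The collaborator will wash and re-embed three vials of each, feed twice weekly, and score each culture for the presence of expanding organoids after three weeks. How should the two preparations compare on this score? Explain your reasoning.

The score records only whether expanding organoids are present after three weeks, so it requires some viable founders and says little about the fraction that survived. The preparations may well differ in that fraction. Cryoprotectant reaches single cells quickly, but they bear the stress of dissociation, whereas whole organoids keep their cell contacts but may lose some interior cells.

Could freezing injury leave either unable to regrow? It would have to kill virtually every proliferating cell in a vial. Cooling at 1 °C per minute in cryoprotectant and thawing rapidly normally preserve a substantial proportion, and a month in nitrogen vapour adds negligible damage. This line already grows readily from both single cells and intact organoids, and three weeks of feeding gives the survivors time to recover and divide repeatedly.

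The two preparations should therefore score the same, with expanding organoids expected from all three vials of each. The intact preparation may show recognisable organoids sooner, but either is suitable for supplying the line.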